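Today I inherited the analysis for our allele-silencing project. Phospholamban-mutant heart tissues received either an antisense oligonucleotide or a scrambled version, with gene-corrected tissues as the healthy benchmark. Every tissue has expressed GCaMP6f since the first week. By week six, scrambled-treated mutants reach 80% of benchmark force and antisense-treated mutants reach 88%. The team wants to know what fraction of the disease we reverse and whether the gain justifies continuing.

The easy answer is eight points out of twenty, or 40%. But my supposedly untreated mutants have spent weeks with an added Ca²⁺ buffer. GCaMP6f can partly rescue such tissue and slightly depress the benchmark, so the real gap might be twice as wide or more. The sensor might also have done some of the oligonucleotide's work. Both parts of my fraction are uncertain, and I need them from sensor-free tissues.

1. I will split both lines into untransduced, empty-vector and sensor arms, with eight tissues per condition, matched viral doses and several independent batches. The untransduced arm will include antisense and scrambled treatments.
2. I will measure post deflection at one age, pacing rate and bath Ca²⁺. With R as mean mutant force over mean corrected force without active drug, the untransduced 1 − R gives the disease cost.
3. Comparing empty vector with untransduced will show any delivery effect. I will then estimate I = R(sensor) / R(empty vector), getting its interval from the batch-adjusted genotype-by-vector interaction on log force. Above one means masking. I can pool only if the interval excludes a distortion large enough to matter.
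4. Absolute forces will tell me which genotype the sensor moved.
5. I will regard the GCaMP transients as possibly rescued and check time to 80% decay in sensor-free cells briefly loaded with Fura-2. The dye buffers too, but not for weeks.
6. If the sensor helps mutants, I will test parvalbumin, verify its location, and examine phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts.
7. Using untransduced forces alone, I will calculate recovery as (antisense mutant − scrambled mutant) / (scrambled corrected − scrambled mutant).

I cannot adjust the old figures, because the evidence for masking rests on a single patient background. I will tell the team that 40% is conditional on GCaMP6f, that the deficit may be considerably understated, and that the decision should wait for step 7.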